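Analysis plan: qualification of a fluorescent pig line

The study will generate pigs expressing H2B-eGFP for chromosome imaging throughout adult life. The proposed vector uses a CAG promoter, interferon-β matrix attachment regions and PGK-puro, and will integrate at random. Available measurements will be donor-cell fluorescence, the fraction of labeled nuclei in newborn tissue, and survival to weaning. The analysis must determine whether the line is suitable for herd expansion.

These measurements will establish labeling and early viability only. Pigs with the proposed vector can satisfy all three and still require euthanasia for inherited lameness, tremor and ataxia at three to five months. The construct causes the disease, although the responsible component is unsettled.

The design will therefore be amended to place IRES-H2B-eGFP in the 3′ untranslated region of one ACTB allele, without CAG, attachment regions or PGK-puro. Such pigs are fertile and remain free of this disease through at least two years.

Donor cells will qualify if PCR confirms both junctions and a remaining wild-type allele, and live imaging resolves chromosomes. Fluorescence around half the CAG level is expected and acceptable. Newborn tissue will be used to confirm uniform nuclear signal.

Health will be assessed separately. An observer unaware of genotype will score gait and tremor in carriers and co-housed non-carriers until about 12 months. Signs confined to carriers will halt breeding and prompt brain, spinal cord and muscle histology. Signs in both groups will prompt investigation of diet, infection and housing. Expansion will be approved only once founders are healthy adults.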